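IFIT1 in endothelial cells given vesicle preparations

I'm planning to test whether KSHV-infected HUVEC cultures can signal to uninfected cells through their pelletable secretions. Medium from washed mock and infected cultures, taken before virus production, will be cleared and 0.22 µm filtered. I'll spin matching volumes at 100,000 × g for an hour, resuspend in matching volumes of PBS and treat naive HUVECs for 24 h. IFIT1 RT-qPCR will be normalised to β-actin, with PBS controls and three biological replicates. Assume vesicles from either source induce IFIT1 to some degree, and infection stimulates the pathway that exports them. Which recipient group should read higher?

Let's follow what reaches each well. We start with equal volumes of medium and resuspend in equal volumes of PBS, so whatever difference exists in vesicle output carries through to the recipients. Both kinds of vesicle induce IFIT1, and infection increases export, so the infected preparation should deliver a larger dose of active material.

We might worry that this confuses particle number with activity per particle. It would if we claimed that each infected-cell vesicle was more potent, since twice as many identical vesicles could give the same result. But we're asking what the culture's pelletable secretions do, and increased output is part of that effect. Matching by volume suits the question, whereas matching particle counts would remove the very difference we've assumed.

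Could we lose that advantage along the way? If export doubled, for illustration, we'd need to lose about half the donor cells, or halve the activity per vesicle, to cancel it. Nothing here suggests either, and extensive cell loss is unlikely this early in a largely latent infection. Alternatively, both preparations could saturate the IFIT1 response, but IFIT1 has a wide induction range, and mock HUVEC vesicles are unlikely to push it to its ceiling.

We should also consider virus, which could partly pass the filter and pellet with the vesicles. Washing and collecting before virus production leave only residual inoculum, probably too little to dominate the response or reverse the ranking.

So we expect the recipients of the infected-culture preparation to show the highest IFIT1 relative to β-actin, followed by the mock-preparation recipients and then the PBS controls. That would support stronger pelletable IFIT1-inducing activity per volume of medium. If we later want to know whether individual vesicles are also more potent, we can compare dose responses at matched particle numbers.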